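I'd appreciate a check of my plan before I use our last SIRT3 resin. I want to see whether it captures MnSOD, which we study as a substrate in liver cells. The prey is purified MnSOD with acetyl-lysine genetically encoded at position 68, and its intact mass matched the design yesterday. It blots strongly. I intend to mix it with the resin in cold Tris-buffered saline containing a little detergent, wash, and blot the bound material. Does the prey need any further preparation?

Your prey is purified, and its mass confirms that the acetyl group is present. Sirtuin pull-downs can fail when living cells deacylate the substrate before harvest, which is the reason for pretreating cultures with nicotinamide. Your MnSOD already carries the mark, and your buffer lacks the NAD⁺ that SIRT3 needs to remove it.

Go ahead as planned. Save an input sample, incubate equal amounts with SIRT3 resin and tag-only resin at 4°C, wash them identically and blot. Signal above the tag-only control indicates binding under these conditions.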